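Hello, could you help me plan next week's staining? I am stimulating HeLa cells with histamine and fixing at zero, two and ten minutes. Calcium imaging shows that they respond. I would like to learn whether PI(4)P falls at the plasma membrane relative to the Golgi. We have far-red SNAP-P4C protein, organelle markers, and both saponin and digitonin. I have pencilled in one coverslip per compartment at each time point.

The most useful change is to measure both compartments on each coverslip. Separate detergents are needed for PI(4)P antibodies, which largely miss the Golgi with saponin and the plasma membrane with digitonin. Your protein labels both under the conditions below, so every cell can supply its own ratio. Endosomes will appear too, so mark them as well. Why the probe behaves differently is unknown, and I would keep the recipe intact.

1. End each stimulation with 37°C fixative (4% paraformaldehyde plus 0.2% glutaraldehyde in PBS), then allow 20 minutes at room temperature.
2. Give two rinses and a 20-minute quench in 50 mM ammonium chloride/PBS.
3. Set the coverslips on ice and wash with cold pH 7.2 buffer containing 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂.
4. Keep them there for 45–60 minutes in the same buffer with 0.5% saponin, 5% BSA and 500 nM SNAP-P4C. This blocks, permeabilizes and stains at once.
5. Wash with cold buffer three times.
6. Post-fix with 2% paraformaldehyde for 10 minutes on ice followed by 10 at room temperature. Quench again, rinse and mount.

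Using marker masks, calculate (mean Golgi signal − background)/(mean plasma membrane signal − background) per cell. Preferential loss at the surface would push this upward, but inspect both terms. It is not a ratio of lipid amounts, as equal detection is unproven and protein-bound lipid is invisible.

Spend the freed coverslips on controls, since the case for joint detection rests mainly on qualitative images. Apply inhibitors individually at 100 nM for 30 minutes. Expect mainly surface loss with GSK-A1, Golgi loss with PI4KIIIβ-IN-10, and endosomal plus partial Golgi loss with PI-273, and make sure your index responds. Also compare low-expressing GFP-P4C cells before fixation and after staining to verify preservation. High expression can block the stain altogether.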